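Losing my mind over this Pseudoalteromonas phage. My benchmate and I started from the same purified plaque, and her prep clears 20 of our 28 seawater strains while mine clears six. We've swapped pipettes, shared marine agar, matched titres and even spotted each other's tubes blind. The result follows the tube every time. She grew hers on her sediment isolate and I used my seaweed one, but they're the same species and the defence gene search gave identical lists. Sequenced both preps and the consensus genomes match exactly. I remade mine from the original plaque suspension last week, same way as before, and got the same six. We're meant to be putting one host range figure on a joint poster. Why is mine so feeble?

Your phage is probably fine, and the difference is the host you grew it on. Phage DNA picks up its last host's methylation, so her prep is likely protected against restriction systems that destroy yours. Consensus sequences won't show that, and identical defence gene lists can hide different recognition specificities or an inactive methylase.

1. Swap hosts. Grow yours on her isolate and hers on yours, from a small inoculum, with same-host controls. If the range switches in one passage and reverts on switching back, it's host modification.
2. Spot tenfold dilutions on a few of the disputed strains. Restriction usually leaves rare plaques, which plate well once regrown on that strain.
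3. Include a phage-free filtrate of her culture. If that clears lawns, or her spots fade without ever giving plaques, suspect an antibacterial product, which is common in Pseudoalteromonas. If the filtrate gives plaques, suspect a prophage and check her unmapped reads.

If you want the mechanism, compare the hosts' type I specificity subunits, or look at methylation by nanopore sequencing of unamplified DNA.

For the poster, show efficiency of plating for both preps side by side, labelled by propagation host. If there's only room for one, name the host in the legend, though the difference may be your most interesting result.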